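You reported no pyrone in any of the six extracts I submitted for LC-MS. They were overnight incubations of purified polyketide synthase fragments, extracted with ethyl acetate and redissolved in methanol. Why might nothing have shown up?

My best bet is that the reactions made little or no pyrone, although loss during extraction could also explain six blanks. The quickest way to distinguish these is to spike an authentic pyrone, or triacetic acid lactone as a stand-in, at about 10 µM into a mock reaction. Extract it and submit it alongside the standard in methanol. If both show up, suspect the reaction. If only the direct standard appears, suspect the workup or ion suppression, and if neither does, we need to adjust detection.

On the reaction side, check the ACP first, since expression in ordinary E. coli often leaves it largely in the inactive apo form. Intact mass will show the 340 Da increase for holo protein. If that is missing, treat with about 1 µM Sfp, a modest excess of CoA over ACP and 10 mM magnesium chloride for an hour, or express in BAP1.

Next, consider the substrates and protein concentrations. CoA thioesters hydrolyse on storage, and separate fragments interact weakly. Try fresh extender at 0.5 to 1 mM, the appropriate starter, 5 to 10 µM catalytic fragments and 50 to 100 µM ACP if it is separate, in phosphate near pH 7.2. Use TCEP because DTT attacks thioesters, and omit NADPH unless your route requires a reduction.

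If your ACP is excised from an iterative type I synthase, run a parallel reaction with E. coli holo-ACP in its place. An excised ACP can load normally yet give no product, possibly through poor contact with the ketosynthase. A naturally free-standing carrier may rescue this, though it won't suit every synthase.

For the workup, 4-hydroxy-2-pyrones are largely ionised at neutral pH and stay in the water. If you didn't acidify, this becomes my first suspect. Bring the mixture to pH 2 to 3 and extract three times with ethyl acetate. Any saved aqueous layers may still contain your product.

For detection, send us the expected formulas and request both ion modes. Dilute the methanol to about 20% with water, since small pyrones can otherwise elute with the solvent front.

If the repeat is still blank, run a known active synthase alongside it and check ACP loading, ketosynthase priming and acyl intermediates by intact mass to find the stalled step. Try your full-length enzyme too, since the ketosynthase may be inactive as a fragment.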